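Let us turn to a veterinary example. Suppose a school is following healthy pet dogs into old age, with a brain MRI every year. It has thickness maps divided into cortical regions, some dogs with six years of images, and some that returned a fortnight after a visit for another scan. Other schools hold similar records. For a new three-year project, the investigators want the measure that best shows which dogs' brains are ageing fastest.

The customary choice is whichever measure repeats most closely, often the whole-cortex mean. That considers only half of a ratio. To tell dogs apart, you need real differences in their rates, and averaging erases some of those along with the noise. In adult people, the mean ends up only middling or slightly better. We cannot assume the same position for dogs, so we calculate.

Process each dog's images longitudinally. Take dogs with at least four scans over more than four years, correct for nonlinear age, sex and scanner effects, and find the variance of their yearly percentage slopes. Call it S. Now take the fortnight pairs, and halve the variance of their percentage differences. Call that E.

Reliability is S/(S + E/T), with T the sum of squared deviations of visit times from their mean. Visits at years zero through three give five. Do this for every measure, then again with the other schools' records, and believe an advantage only if it survives the change of source.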